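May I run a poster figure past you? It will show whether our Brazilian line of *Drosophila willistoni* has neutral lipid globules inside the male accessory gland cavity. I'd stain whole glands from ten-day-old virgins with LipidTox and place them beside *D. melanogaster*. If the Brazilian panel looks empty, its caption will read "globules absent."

Whole-gland staining is the normal choice, but it misleads in *D. willistoni*, whose globules are hard to detect with LipidTox until you puncture the gland. Stain punctured glands beside identically treated *D. melanogaster*, and check under transmitted light that the contents remain. If globules stain, write "present." Otherwise, test more opened glands with LysoTracker Deep Red, a backup dye that is not lipid-specific. Write "none detectable" only if both dyes leave retained contents dark while the control stains. Until then, caption an empty panel "unknown."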